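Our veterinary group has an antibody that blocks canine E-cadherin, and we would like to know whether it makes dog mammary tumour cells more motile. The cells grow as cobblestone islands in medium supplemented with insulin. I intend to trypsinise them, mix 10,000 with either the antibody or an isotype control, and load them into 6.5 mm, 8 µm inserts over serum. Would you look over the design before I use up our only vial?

Give the isotype group a chance to build junctions first. At 10,000 freshly detached cells per insert, both groups start largely without contacts, so even an effective antibody could appear to do nothing.

1. Wash the cells into medium lacking serum, insulin and IGF1. Your usual supplement may suppress junction formation.
2. Raise the input to about 40,000 per insert so that neighbours touch. Add antibody or isotype now and keep it present throughout.
3. Leave them for 12 hours with 200 µL of this medium inside and 600 µL underneath. Fix a spare from each group to measure early crossing.
4. Transfer the others, undisturbed, over 10% serum. Allow roughly 6 hours if the cells are quick, or 10–24 if slow.
5. Express each antibody count relative to its matched isotype count.

This approach is borrowed from NECTIN1 in melanoma, and your cells may respond differently to starvation. Before opening the vial, try it on untreated cells, adjusting density and settling time until they are viable and outlined by E-cadherin at transfer.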